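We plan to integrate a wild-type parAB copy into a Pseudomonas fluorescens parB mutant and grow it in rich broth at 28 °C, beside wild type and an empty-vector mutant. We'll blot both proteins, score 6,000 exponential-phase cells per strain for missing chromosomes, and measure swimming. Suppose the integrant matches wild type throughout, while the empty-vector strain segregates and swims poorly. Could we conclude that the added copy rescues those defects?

An added copy with a reassuring blot does invite caution. Showing that a part is present exaggerates recovery when the part has further requirements to meet. In P. aeruginosa parB mutants, an integrant can display normal-looking ParA and ParB while segregation and motility stay faulty, which is why restoring the native locus is the primary test there.

That error, however, needs the blot to stand in for function. Yours would stand in for nothing, since you would have counted chromosome loss and measured swimming directly. The empty-vector strain would show that the insert was responsible.

So yes, that result would be ordinary, successful complementation. Run the experiment as designed, and if it comes out that way, report rescue of segregation and swimming under those conditions.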